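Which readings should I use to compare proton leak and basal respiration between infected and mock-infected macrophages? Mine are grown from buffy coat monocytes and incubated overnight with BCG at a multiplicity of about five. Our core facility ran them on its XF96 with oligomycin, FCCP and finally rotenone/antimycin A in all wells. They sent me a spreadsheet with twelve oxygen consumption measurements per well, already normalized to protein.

Most people would take the lowest of the last three readings and subtract it from the baseline and oligomycin readings. With your infection level, that can remove far too much. Oxygen use outside mitochondria can climb once these cells have received FCCP and then the inhibitors, so the end of the run may not represent the earlier background.

Plot your spreadsheet first. If a trace finishes higher than its baseline, that subtraction makes both parameters negative and is invalid. A lower finish can still conceal some bias.

Ask the facility for another plate with two sets of about six wells per condition. One set repeats the original protocol, while the other gets oligomycin, vehicle and rotenone/antimycin A on the same schedule. Average the final minima of the vehicle set, keeping mock and infected cells separate. Take that number away from the last baseline reading for basal respiration, and from the lowest oligomycin reading for leak.

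How widely this happens is not well established. If your two sets end together, you can keep the ordinary subtraction.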